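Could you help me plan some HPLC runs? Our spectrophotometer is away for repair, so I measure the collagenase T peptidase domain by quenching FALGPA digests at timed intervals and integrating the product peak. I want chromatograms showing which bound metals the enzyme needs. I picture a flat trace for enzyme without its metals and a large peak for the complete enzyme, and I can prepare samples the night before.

Plan for a smaller peak and a larger one. This domain keeps substantial activity after overnight chelation, and rescue is only around fourfold. A long digest could let both samples approach completion, so compare early, linear slopes.

Your most important choice is EDTA as the chelator. Activity lost to overnight 1,10-phenanthroline does not return with zinc, calcium or both, whatever detector you use.

Hold the protein overnight at 4 °C with and without 10 mM EDTA. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Give portions of each, at 0.1 mg/ml, nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Digest in matching buffers at 25 °C with about 10 µg/ml enzyme, and express slopes relative to unstripped enzyme given both metals. Only the combination should rescue clearly. For your smallest peak, include 1 mM EDTA during one stripped digest.

Findings differ between laboratories, so confirm recovery with a few injections before filling the autosampler.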